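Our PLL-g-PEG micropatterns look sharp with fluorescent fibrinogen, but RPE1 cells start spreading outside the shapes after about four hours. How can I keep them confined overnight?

Escape at four hours most likely means weak PEG coverage, which can still give sharp fibrinogen patterns. Plasma clean the glass, then immediately coat for an hour with fresh 0.1 mg/ml PLL-g-PEG in 10 mM HEPES, pH 7.4, without added salt. Use patterns within a day or two.

Excess fibronectin can also foul the background, so try 10 to 20 µg/ml for 30 minutes. Seed sparsely, rinse off unattached cells after 30 minutes and keep the surface wet.

Run an unpatterned PEG coverslip alongside. If cells attach there, suspect the coating or polymer stock. If it stays clear, they are probably laying down matrix from the pattern edges, so try 1 to 2% serum if your experiment allows.

Should they still escape, switch to patterned polyacrylamide, which holds for days.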